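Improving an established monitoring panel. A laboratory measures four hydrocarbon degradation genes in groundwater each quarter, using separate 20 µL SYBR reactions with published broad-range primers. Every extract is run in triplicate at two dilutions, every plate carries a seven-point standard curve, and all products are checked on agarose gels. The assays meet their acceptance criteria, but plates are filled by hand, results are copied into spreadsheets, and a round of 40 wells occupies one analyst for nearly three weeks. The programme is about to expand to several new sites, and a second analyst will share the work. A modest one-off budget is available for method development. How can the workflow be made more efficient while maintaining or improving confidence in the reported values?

Spend most of the budget on moving to 10 µL reactions in 384-well plates and automating the data handling. Forty samples currently need 960 reactions before controls, which would fit on four such plates, one per gene. Use electronic multichannel pipettes and store extracts in plate format. Without access to a 384-well instrument, the pipettes and the cuts below still save considerable time.

Use the rest to deep-sequence each assay's products from high, low and uncontaminated wells, unless already done. Broad primers can amplify unrelated genes, inflating SYBR counts despite clean gels, melt curves and Sanger reads. Redesign primers if the fraction of target reads is low, or allowing for it erases differences from the site's uncontaminated wells. Until then, report counts as possibly inflated.

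Use historical results to select one working dilution, and replace the second with a spiked inhibition control, repeating only failures. Keep both dilutions for the first rounds at new sites. Once sequencing confirms specificity, replace routine gels with melt curves, reserving gels for unusual profiles and new sites. Adding a recovery spike before extraction improves confidence by revealing losses that the current checks miss.

Have a script read instrument exports, apply acceptance criteria and calculate copies per litre. Keep the standard curves, prepared from single-use stock aliquots, and chart a common control extract to detect drift or analyst differences.

Multiplex probe assays are more specific but a poorer investment, because probes may miss variants that the broad-range primers detect and break continuity with earlier results.

Before switching, have both analysts run about 20 archived extracts by both workflows, including weak and inhibited samples, against limits of agreement set in advance.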